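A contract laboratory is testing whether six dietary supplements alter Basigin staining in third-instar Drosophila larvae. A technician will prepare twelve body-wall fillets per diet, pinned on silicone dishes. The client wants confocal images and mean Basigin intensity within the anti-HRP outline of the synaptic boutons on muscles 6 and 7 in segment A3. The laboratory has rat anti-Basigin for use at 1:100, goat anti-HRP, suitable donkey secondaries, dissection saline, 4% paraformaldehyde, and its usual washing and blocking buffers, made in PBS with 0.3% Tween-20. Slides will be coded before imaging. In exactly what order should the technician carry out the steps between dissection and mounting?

The measurement is an intensity, so the sequence must preserve Basigin and give the antibodies equal access across diets. The conventional order, with fixation followed by detergent washes, blocking and staining, assumes that detergent leaves the relevant signal intact. If that were false, crisp HRP outlines could enclose misleading Basigin values.

Basigin is a membrane protein, so detergent might extract it or expose an internal pool that obscures surface differences. That would favour staining before permeabilisation. Here, however, paraformaldehyde crosslinks the protein before any detergent arrives, and Tween-20 is mild, making substantial extraction unlikely. The client has also requested signal within an outline, with no restriction to surface protein. Since the boutons lie within folds of muscle membrane, omitting detergent could make access less even. The usual buffers are therefore appropriate.

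Rat and goat primaries can be distinguished by suitable donkey secondaries, so sequential staining adds nothing. The HRP outline will include some closely apposed postsynaptic Basigin, but that follows from the requested measurement and is unaffected by step order. The blocking protein is unspecified and does matter, because goat serum would bind the anti-goat secondary. Finally, seventy-two fillets require several dishes, and coding slides cannot undo a staining difference that coincides with diet.

Rinse in saline, fix pinned in 4% paraformaldehyde for 20 minutes, wash three times, unpin, and block for an hour without goat serum. Incubate with anti-Basigin (1:100) and anti-HRP overnight at 4°C, wash three times, incubate with both secondaries for two hours in darkness, wash three times, and mount. Use the usual Tween buffers and ten-minute washes, balancing diets across processing batches. This standard sequence is very likely to work.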